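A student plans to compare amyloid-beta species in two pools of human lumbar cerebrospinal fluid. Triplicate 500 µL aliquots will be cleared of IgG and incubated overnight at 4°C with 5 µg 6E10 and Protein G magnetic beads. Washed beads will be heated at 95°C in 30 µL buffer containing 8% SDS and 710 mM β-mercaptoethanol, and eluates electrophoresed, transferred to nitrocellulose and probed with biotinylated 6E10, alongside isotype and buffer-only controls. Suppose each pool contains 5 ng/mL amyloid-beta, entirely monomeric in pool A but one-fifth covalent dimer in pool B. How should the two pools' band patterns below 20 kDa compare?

Each aliquot holds 2.5 ng of amyloid-beta, roughly 0.6 pmol, against about 33 pmol of antibody. Capture capacity is therefore ample, even with soluble APP competing, and pool B supplies up to 0.5 ng of dimer, within reach of a sensitive 6E10 blot.

Could SDS create oligomers in pool A? It can, particularly with micromolar Aβ42, and your buffer-only control wouldn't reveal that. But your eluate is at most roughly 20 nM, mostly the less aggregation-prone Aβ40, and heated in a vast excess of detergent. Converting anything near a fifth to dimer is unlikely. Conversely, reduction won't split the covalent dimer, since amyloid-beta has no cysteines.

Monomer and dimer may differ in capture and membrane retention, and that bias won't cancel between pools, so band ratios will only approximate the true proportions.

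Expect a monomer band near 4 to 4.5 kDa in both pools, slightly weaker in B, plus a fainter band near 8 to 9 kDa in B that is essentially absent from A. Any 6E10-reactive APP fragments may add background bands in both, but the extra dimer band should be a real difference.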